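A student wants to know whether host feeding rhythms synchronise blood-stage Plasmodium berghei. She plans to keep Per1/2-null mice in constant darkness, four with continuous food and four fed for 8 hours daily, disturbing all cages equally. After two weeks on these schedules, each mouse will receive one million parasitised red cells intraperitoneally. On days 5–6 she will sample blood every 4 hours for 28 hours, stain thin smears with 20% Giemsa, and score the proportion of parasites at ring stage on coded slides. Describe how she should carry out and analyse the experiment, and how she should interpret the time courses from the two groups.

P. berghei completes its blood cycle in roughly a day and is normally fairly asynchronous. Synchronised parasites produce a daily wave of rings, whereas unsynchronised parasites give a roughly steady ring fraction. Per1/2-null mice in darkness lack a functional clock, so scheduled feeding supplies the daily cue.

She should randomise mice to schedules, infect them from one inoculum, maintain the schedules throughout, and sample under dim red light. At each of the eight time points, she should fix and stain smears and stage a few hundred parasites per coded slide.

Could proportions mislead, given that other stages form the denominator? That would require feeding to remove those stages rhythmically without altering developmental timing. Schizonts do sequester, but they do so in both groups, and steady sequestration merely shifts the baseline. Synchrony is itself a matter of stage composition, and proportions remove much of the variation from parasite growth, so they are the appropriate measure.

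She should plot each mouse separately and fit 24-hour sine and cosine terms in a binomial mixed model, allowing for overdispersion and treating mice as the replicates. Their interaction with feeding group tests whether the rhythms differ.

Stronger ring oscillations with consistent peak times in the restricted group would support synchronisation by feeding. Flat profiles in both groups would indicate no substantial synchronisation under these conditions, while similar rhythms in both would suggest timing independent of the feeding schedule.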